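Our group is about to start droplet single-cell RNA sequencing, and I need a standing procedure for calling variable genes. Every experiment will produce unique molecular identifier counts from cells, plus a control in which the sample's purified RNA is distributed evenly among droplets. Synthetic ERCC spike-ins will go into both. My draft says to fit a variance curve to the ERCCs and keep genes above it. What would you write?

I'd make the baseline depend on the control. In some RNA-solution droplet controls, ERCCs are noisier than the sample's genes, so your curve would reject real variation. This doesn't hold in every lab, so build in the comparison.

1. Always adjust for droplet totals, the main source of apparent extra noise in raw control counts. Let N_i be the total without ERCCs in each of n droplets.
2. For each transcript's counts k_i, take M = Σk_i/ΣN_i and V = ΣN_i(k_i/N_i − M)²/(n − 1).
3. Graph V/M against mean count, μ, comparing ERCCs and genes at similar abundance. Poisson counting noise gives about 1.
4. When genes are near 1, set V = M, and exclude ERCCs if they alone are high. When genes are clearly higher, fit their excess, φ, using V/M = 1 + φμ without ERCCs.
5. Rank genes in cells by V/M. The Poisson cutoff still needs validating for gene selection, so initially keep those comfortably above both 1 + 0.01μ and any fitted curve.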